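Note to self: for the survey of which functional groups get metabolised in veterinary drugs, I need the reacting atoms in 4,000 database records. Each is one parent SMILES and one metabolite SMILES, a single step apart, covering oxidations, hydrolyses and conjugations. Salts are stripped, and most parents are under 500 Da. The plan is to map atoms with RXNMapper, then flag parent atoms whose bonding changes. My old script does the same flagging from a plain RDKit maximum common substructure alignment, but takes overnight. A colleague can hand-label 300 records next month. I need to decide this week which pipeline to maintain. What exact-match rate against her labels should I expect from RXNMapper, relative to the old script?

Start with what each record contains. There is one smallish parent and one metabolite, a single step apart, so nearly all of the parent, or one large piece of it, survives unchanged. That suits a common substructure search, because the reacting atoms sit at the edge of the shared region.

RXNMapper learned from synthetic reactions, where the product's atoms are usually supplied by the listed reactants. Your records omit oxygen, water and conjugate donors. For a hydroxylation, one atom has no source, which is a modest departure. For a glucuronidation, a whole sugar has none, and the mapper may assign parent carbons or oxygens to it. One such assignment can create false bond changes and fail an exact match.

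Could the old script suffer as much? Its usual weaknesses are rearrangements, multiple reactants and very large molecules, and your records largely avoid these. Stripping salts removes another distraction. It can stumble when an oxidation changes bond orders or a ring opens, and RXNMapper may win those cases, but I would expect them to be a minority.

Symmetry could mislead the comparison, since your colleague might mark one of two equivalent methyl groups while the software marks the other. She might also count different atoms as reacting in an ester hydrolysis. Both problems affect both pipelines, so they lower the scores without giving a reason to switch.

That leaves speed. An overnight run is a small cost for 4,000 records that rarely need reprocessing, and a faster run does nothing for the accuracy of your survey.

I would maintain the old script. My expectation is roughly 85 to 90 percent exact matches for it, with RXNMapper about five to fifteen points lower and weakest on conjugations. I am fairly confident that RXNMapper will not be clearly better, but much less sure of the percentages, which are reasoned estimates. Before your colleague starts, agree on a definition of a reacting atom that treats symmetric atoms as equivalent. Then score her 300 records separately by reaction class, so that plentiful oxidations cannot hide failures elsewhere.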